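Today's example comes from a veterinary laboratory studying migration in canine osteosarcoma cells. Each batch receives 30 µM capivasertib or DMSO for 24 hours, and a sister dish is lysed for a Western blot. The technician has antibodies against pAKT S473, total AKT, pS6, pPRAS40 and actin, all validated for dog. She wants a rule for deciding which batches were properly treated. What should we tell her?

You might suggest that phosphorylation should change while total AKT holds steady. But a day with an ATP-competitive inhibitor can lower AKT protein itself. Your rule could throw away her successful batches and keep the weakly treated ones.

Tell her to pass a batch when pS6 falls, pPRAS40 confirms the fall, and actin shows even loading. Lower total AKT is allowed. She shouldn't demand it, because some cells keep their AKT.

For each band, she divides by actin, then divides by the same quantity in the DMSO lane. Why not just use pAKT over total AKT? Because if you halve the denominator, you double the answer with no extra pAKT.

Which way should pAKT move? Usually it goes up, even though the drug-bound kinase is inactive, but it can fall in some settings. We can't assume how these dog cells behave, so she should run about three independent pilots, checking viability alongside. Before measuring migration, she fixes the pAKT direction and chooses limits that accept treated samples and reject DMSO compared with DMSO.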